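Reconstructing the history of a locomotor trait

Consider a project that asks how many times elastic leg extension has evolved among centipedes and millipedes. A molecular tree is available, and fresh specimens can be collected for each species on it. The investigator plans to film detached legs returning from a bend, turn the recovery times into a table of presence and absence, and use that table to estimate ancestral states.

An ancestral reconstruction depends on the same score meaning the same thing in every species. Recoil of an entire leg fails this requirement, since either elastic tissue or retained hemolymph could produce it. Lithobius forficatus and Spirostreptus spec. 1 “Tanzania” would both be scored as present, because their detached legs straighten promptly. Yet the centipede's joints remain fast when isolated, while the millipede's do not extend. Merging the two could suggest a shared origin for a trait they do not share.

Define the character as recoil of an open, isolated joint. In each species, whatever the form of its coxa, choose the corresponding joint and cut both neighboring segments at their midpoints. Keep the piece in 1× PBS with its ends unobstructed, and film a small number of standard bends. Such a piece holds no pressure, so rapid straightening establishes elasticity.

Presence does not imply that hydraulics has been lost, since squeezing the basal segments also extends a Lithobius leg. Build the table from the isolated joints, enter species known only from whole legs as missing data, and run the reconstruction on those scores.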